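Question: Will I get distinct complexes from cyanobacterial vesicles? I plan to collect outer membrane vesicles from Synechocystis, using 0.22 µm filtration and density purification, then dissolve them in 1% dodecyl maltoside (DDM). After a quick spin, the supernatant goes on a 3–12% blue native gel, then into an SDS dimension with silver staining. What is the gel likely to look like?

Best answer: Contamination by whole cells is the usual objection, and your filtration and density step deal with it. However, purifying a particle does nothing to remove its own ingredients. Once it is dissolved, they all enter the analysis, and a major one may keep the others from separating cleanly.

Your vesicles' own lipid is the candidate. Bacteroidetes vesicle extracts can give largely unresolved smears even when clarified, possibly for that reason. I would suspect the same in Synechocystis, though it isn't established. You might see long silver streaks and wrongly decide that these vesicles contain few defined complexes.

The treatment that helps in the Bacteroidetes case is to wash the solubilised material before adding dye. Make a tenfold dilution in ice-cold native buffer with 0.5% DDM, and spin it back to its former volume in a 100 kDa regenerated cellulose ultrafilter, pausing to mix gently. Keep the filtrate, because small proteins may pass through. Then run equal protein from washed and unwashed portions. If columns of spots emerge only after washing, keep the step, and if the unwashed portion is already crisp, skip it.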